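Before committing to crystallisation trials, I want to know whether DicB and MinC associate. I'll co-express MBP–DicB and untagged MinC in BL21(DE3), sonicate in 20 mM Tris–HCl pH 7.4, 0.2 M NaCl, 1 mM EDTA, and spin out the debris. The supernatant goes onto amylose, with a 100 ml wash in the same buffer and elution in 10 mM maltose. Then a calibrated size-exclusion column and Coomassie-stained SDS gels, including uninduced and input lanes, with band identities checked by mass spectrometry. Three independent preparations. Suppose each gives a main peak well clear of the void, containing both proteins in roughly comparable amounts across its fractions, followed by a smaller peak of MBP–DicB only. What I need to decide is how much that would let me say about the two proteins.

I first wonder whether the amylose could retain MinC by itself. MinC has no known affinity for it, and an incidental binder would have to survive a long wash in 0.2 M salt, come off with maltose, and then track the fusion through size exclusion in comparable amounts. That is far too much to ask of background sticking. The later peak of fusion alone also helps, because it shows that the material accompanying MinC behaves as something larger.

Then I consider the tag. MBP can keep poorly folded passengers soluble in aggregates that trap other proteins, but a reproducible peak well clear of the void argues against that. MinC binding MBP itself is formally possible, though unlikely at these proportions, and co-expression with MBP alone would settle it.

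The buffer seems harmless too. EDTA might weaken a metal-dependent contact and maltose occupies MBP, but neither plausibly creates this association.

I would conclude that MBP–DicB and MinC form a stable, soluble complex, very probably through direct DicB–MinC contact if no third component appears in comparable amounts. The trailing peak is most likely excess fusion. I couldn't claim an exact stoichiometry, an affinity or stability after tag removal, but I would take the main peak into crystallisation trials.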